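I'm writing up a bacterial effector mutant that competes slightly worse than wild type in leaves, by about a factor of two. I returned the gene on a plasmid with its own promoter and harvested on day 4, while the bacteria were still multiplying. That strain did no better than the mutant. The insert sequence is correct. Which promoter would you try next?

Swapping promoters is the usual response, but it assumes that day 4 was a fair test. Native-promoter plasmids can show no rescue then, little at one week, and apparently complete rescue at two. Keep your construct and repeat both competitions against wild type, harvesting during growth, at the start of the plateau and well into it. Choose that final harvest as your endpoint beforehand. Look for the complemented strain to approach wild type while the mutant stays behind. This delay is documented for very few genes, so let your own wild-type growth curve set the dates.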